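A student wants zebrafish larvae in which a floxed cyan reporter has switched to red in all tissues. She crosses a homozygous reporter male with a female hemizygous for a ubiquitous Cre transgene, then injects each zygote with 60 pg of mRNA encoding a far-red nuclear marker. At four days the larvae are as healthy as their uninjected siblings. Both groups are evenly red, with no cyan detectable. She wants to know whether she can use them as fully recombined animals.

The telling detail is that the mother carries the Cre driver, so the eggs are supplied with recombinase before any injection.

Question 1. When would a 60 pg injection be grounds for concern?

Answer. It would be far too little if injected TAT-Cre protein were the source of recombinase. That route takes about 1 ng, probably because the protein is not renewed. Her injection only labels nuclei, so its size has no bearing on excision.

Question 2. Only half the offspring inherit the driver. Is it plausible that all have switched?

Answer. Yes. A mother with a ubiquitous driver deposits Cre products in her eggs whether or not they receive the transgene. Cre inherited from the father lacks this head start and leaves some larvae mosaic.

Question 3. What should she do now?

Answer. She should use the larvae as planned, without adding Cre protein. Even red together with absent cyan is the usual fluorescence criterion for full conversion, and the uninjected siblings confirm that the cross alone achieved it.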